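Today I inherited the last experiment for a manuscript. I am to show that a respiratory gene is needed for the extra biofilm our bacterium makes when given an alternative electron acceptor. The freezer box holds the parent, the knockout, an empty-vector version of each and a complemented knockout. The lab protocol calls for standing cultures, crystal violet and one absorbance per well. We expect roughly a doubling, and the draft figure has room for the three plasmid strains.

Above all, I must record the bottom film and the surface ring separately while the stain is still dry. Anaerobic respiration should matter most at depth, and merely carrying a vector can build up enough ring to bury a twofold effect. Once I dissolve everything, I lose that distinction for good.

That also means running all five strains, whatever the figure has room for. The plasmid-free parent and knockout give me the clean genetic test and expose any shift caused by the vector or antibiotic. Each strain gets 200 µL cultures, plus and minus acceptor, in detachable flat-bottom strips. After staining and drying, I will take side and underside photographs and score both regions. I am committing to the bottom as my main endpoint.

Light, even rings would let me keep the lab protocol. Dominant or variable ones call for two extractions. First I will pipette 50 µL of 30% acetic acid straight onto the bottom, avoiding the walls, and leave it covered and still for 15 minutes. All of that goes into 50 µL of solvent in a new plate. Then the wall gets 250 µL for 15 minutes, of which I move 100 µL.

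I will read at 590 nm, subtract blanks handled the same way, and multiply by dilution factor and extraction volume. That makes the multiplier 100 for the bottom and 250 for the ring. Then I can compare the strains' acceptor responses in each region and in the sum.

This split has not been validated, so I need a trial strip first. Does the bottom come clean, does the ring survive, and does the sum match parallel wells extracted whole? If any answer is no, I will measure the bottom from images. Either way, I will assay the respiration product to establish that complementation restores activity.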